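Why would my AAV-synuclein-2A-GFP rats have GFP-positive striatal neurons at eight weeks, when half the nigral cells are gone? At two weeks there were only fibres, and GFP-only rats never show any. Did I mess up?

Probably not, since a misplaced injection should have shown at two weeks. A leading suspect is vector escaping from dying nigral terminals and transducing striatal neurons, though that route isn't proven. I'd check in this order:

1. Confirm they're neurons. They may be microglia containing GFP debris or autofluorescent material, or swollen axons resembling somata. Take confocal z-stacks with DAPI, Iba1 and NeuN or DARPP-32, and check an unused channel for autofluorescence.
2. Run RNAscope for the transgene. RNA in those cells means vector reached them. It's also worth comparing your two preps' titres.
3. If there's no RNA, they may have taken up protein from dying axons, including uncleaved synuclein-GFP. Co-stain for human synuclein and blot for the fusion.

Your GFP-only rats don't control for degeneration, so they can't exclude vector transfer. Before claiming synuclein-specific spread, co-inject GFP vector with a toxic dose of untagged synuclein vector, matching total particles to the controls, or lesion GFP rats with 6-OHDA after expression is established. If the same green cells appear, treat the spread as nonspecific.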